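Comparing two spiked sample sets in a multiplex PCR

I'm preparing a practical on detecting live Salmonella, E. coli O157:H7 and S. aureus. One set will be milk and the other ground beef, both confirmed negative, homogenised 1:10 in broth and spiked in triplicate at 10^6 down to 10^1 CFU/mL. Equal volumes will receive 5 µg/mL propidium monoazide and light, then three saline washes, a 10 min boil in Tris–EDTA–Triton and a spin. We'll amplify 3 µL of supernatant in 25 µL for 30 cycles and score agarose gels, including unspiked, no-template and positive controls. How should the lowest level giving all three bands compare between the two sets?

Template supply sets the approximate limit. Assuming 1 mL is pelleted and boiled in 100 µL, each reaction receives 3% of the cells, or about 30 per species at 10^3 CFU/mL and 300 at 10^4. Thirty cycles give roughly 10^8- to 10^9-fold amplification, while a visible band needs around 10^10 molecules. Tens to hundreds of released genomes are therefore needed, and S. aureus, which lyses poorly on boiling, will probably disappear first.

Milk calcium and proteins, or beef haem and fat, could inhibit PCR unequally. However, the foods start tenfold diluted, three washes each leaving roughly 5% cut soluble material several thousandfold, and the final spin removes most solids and coagulated protein. The extract is then diluted about eightfold. Some beef residue may weaken bands, but reliably shifting the endpoint requires something approaching a tenfold loss of product, which is unlikely after this cleanup.

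Turbidity could reduce dye photoactivation, but that mainly spares dead-cell DNA and matters little with fresh, live spikes.

The two sets should therefore give all three bands down to the same level, roughly 10^4 CFU/mL of homogenate, depending on volumes and primers. An occasional borderline replicate may differ by one dilution.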